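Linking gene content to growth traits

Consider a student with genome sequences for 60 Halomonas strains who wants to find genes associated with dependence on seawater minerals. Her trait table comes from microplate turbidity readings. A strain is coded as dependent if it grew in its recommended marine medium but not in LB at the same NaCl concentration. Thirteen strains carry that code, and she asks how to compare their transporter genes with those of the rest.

Each entry in such a table arises from one strain meeting one combination of nutrients and salt. A well stays clear if either is unsuitable. Because Halomonas often needs more NaCl in LB than in marine media, many apparently dependent strains merely received too little salt. Among failures with recommendations of 2–5%, expect this to explain the majority. No association test can repair labels that describe the wrong trait.

The student should therefore rebuild the table first. She should test every strain in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with 20 g NaCl as the fallback. Cultures need an original-medium viability control and 14 days from frozen stock before being scored negative. Results should not be inferred from close relatives, since 16S similarity predicts performance poorly.

Any strain that grows and can be subcultured in unsupplemented LB loses its dependent code. Strains failing at matched, 2% and 8% NaCl are unresolved until adding a mineral restores growth. Only then should she compare gene presence between confirmed groups, allowing for ancestry. Too few dependent strains may remain to support that comparison.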